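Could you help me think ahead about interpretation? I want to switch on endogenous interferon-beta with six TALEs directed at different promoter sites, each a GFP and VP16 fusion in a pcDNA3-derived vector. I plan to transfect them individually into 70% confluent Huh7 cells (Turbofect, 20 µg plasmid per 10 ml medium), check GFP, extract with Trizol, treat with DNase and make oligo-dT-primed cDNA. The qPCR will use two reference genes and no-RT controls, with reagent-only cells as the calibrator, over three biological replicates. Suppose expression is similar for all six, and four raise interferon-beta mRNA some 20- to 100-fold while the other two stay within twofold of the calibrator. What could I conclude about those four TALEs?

You could conclude that those four TALEs switch on endogenous interferon-beta in Huh7 cells, raising its mRNA some 20- to 100-fold, and that the effect depends on their DNA-binding repeats. The natural explanation is that they bring VP16 to the promoter, as designed.

Your reagent-only calibrator receives no DNA, so it is reasonable to wonder whether the plasmid itself could induce this gene, which responds to foreign nucleic acid. For that to explain the result, though, all six constructs would have to induce it. They deliver the same amount of nearly identical DNA and make similar amounts of GFP and VP16 fusion protein, yet two leave the transcript within twofold of the calibrator. Those two show that plasmid delivery and expression of such a protein contribute about twofold at most, far short of 20- to 100-fold. That also fits the weak response of Huh7 cells to cytosolic DNA.

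The measurement supports the same reading. The interferon-beta gene has no introns, so genomic DNA would amplify just like cDNA, but DNase treatment and clean no-RT controls take care of that. Two reference genes correct for RNA input, and your increases correspond to roughly four to seven cycles, well beyond ordinary qPCR scatter if they hold across the three replicates.

When you report the result, give the fold changes with their spread and show all six constructs together, since the inactive pair provides the comparison that makes the others convincing. The values are averages over transfected and untransfected cells in each dish. You can describe the four as effective activators of endogenous interferon-beta mRNA expression and take them forward.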